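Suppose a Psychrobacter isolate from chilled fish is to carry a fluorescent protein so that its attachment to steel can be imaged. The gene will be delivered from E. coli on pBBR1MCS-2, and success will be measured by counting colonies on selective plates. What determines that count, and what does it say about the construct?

Ordinarily one mates in the finished construct, but its colony count confounds several events:

Expected colonies = N × t × r × e × s.

Here N is recipients plated, and the other terms are the successive probabilities of transfer, escaping restriction, establishing and growing under selection. Any zero empties the plate, whether insert or backbone is responsible. The backbone deserves checking because labs get different results: pBBR1MCS-2 works in strain D2, yet fails in certain Psychrobacter, on evidence that remains informal.

Removing the insert removes one explanation, so mate in the empty vector before cloning. Adding a native replicon offers another way to establish, so run pPS-BR in parallel if you have it. Success with the shuttle alone would suggest a replication problem without proving one.

Background growth adds to the count. Therefore require blank no-donor and no-recipient controls, and recover the plasmid from colonies identified as Psychrobacter.

If both vectors fail, check transfer using a permissive host, then selection and restriction. Otherwise, put the fluorescent gene in the plain vector if it works, or in the shuttle under continuous selection if only that does.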